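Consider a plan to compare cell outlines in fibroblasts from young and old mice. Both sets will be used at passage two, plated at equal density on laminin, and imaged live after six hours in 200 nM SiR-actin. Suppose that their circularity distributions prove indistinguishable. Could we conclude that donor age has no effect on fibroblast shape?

Unequal time in culture is the usual objection, but the passages are matched. Less obvious is that both groups undergo a procedure that acts on the property being compared. Such a procedure can impose its own value on both. Electrically pacing cultured heart cells, for instance, can conceal inherited differences in beat duration, probably by triggering each beat before the starting voltages diverge.

Here the common influence is a dye that stabilises actin. If it reshaped both populations, a real effect of age could be lost. That is a suspicion for these fibroblasts, but enough to withhold the conclusion.

Its basis is that HeLa cells can develop blebs and aggregates after six hours in only 100 nM SiR-actin, probably from that stabilisation, and can bleb within an hour if verapamil is added. The weaker-binding SiR-XActin labels them evenly without these artefacts. Try it on the fibroblasts at 0.5–1 µM for two hours, without verapamil or washing. For each age, compare outlines with solvent-only cells in transmitted light, and accept the fluorescence result only if they agree.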